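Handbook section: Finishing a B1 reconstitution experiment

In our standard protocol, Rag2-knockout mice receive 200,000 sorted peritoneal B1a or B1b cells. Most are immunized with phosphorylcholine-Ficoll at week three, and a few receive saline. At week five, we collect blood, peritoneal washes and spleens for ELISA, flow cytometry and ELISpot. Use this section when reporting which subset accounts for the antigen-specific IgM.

1. Record each wash's live cell yield with its serum sample, because the analysis depends on pairing.
2. Identify B1 cells before applying a controlled CD5 gate, so that both subsets are captured in all mice.
3. Multiply yield by each subset's live-cell frequency, and chart both numbers for every recipient. Never skip this step. Mice given B1a cells may now also hold B1b cells, which can erase a difference between group means, even after correction for total B cells.
4. Examine specific IgM against each number, within groups as well as overall. The subset that tracks titers in both groups is the likelier source.
5. Review total IgM and total B1 number, since better engraftment alone can raise titers.
6. Examine splenic ELISpots and the composition of saline controls, because responders can leave the cavity or lose CD5.
7. State whether mixing occurred in your cohort. It rests on limited evidence and is not seen consistently elsewhere, so check every time. Where sorted phenotypes persist, the ordinary group comparison stands.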